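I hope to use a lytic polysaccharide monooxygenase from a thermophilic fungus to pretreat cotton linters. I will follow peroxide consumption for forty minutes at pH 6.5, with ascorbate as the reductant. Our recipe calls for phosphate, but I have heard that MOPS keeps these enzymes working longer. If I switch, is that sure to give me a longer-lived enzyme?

No, but switch anyway. In the fungal enzyme NcAA9C at pH 7.0, phosphate slows copper reduction about tenfold and hastens inactivation on xyloglucan while the initial rate looks normal. MOPS gives that enzyme faster reduction and a longer life. The bacterial SmAA10A is little affected, so assume neither outcome for your enzyme, substrate and pH. Keeping phosphate would require a comparison with MOPS on reduction rate, initial rate and full progress curve, whereas switching costs little. Use 50 mM MOPS at pH 6.5 and record the entire forty minutes.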